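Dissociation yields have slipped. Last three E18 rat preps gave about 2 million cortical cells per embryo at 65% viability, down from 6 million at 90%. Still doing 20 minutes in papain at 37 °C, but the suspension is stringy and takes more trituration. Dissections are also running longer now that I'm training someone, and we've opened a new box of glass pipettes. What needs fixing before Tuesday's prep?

Add DNase I and shorten the time the tissue spends waiting. Stringiness is DNA from damaged cells, which traps healthy ones and forces harsher trituration. The longer dissection is my best bet for the initial damage, followed by the new pipettes, then weak papain.

On Tuesday, keep tissue in ice-cold Hibernate-E or HEPES-buffered HBSS and dissect most embryos yourself at your old pace, giving your trainee a couple to process separately. Keep the 20 minute digest, with fresh DNase at about 0.1 mg/ml during digestion and trituration. It needs magnesium and calcium, so check your buffer, and don't vortex it.

Before then, compare the new pipettes with an old one under the scope, as sharp or narrow tips shear cells. Fire-polish to about 1 mm for the first round and 0.5 mm for the second. Use at most ten slow, bubble-free passes each, letting chunks settle and collecting the supernatant between rounds so freed cells aren't triturated again. Make up fresh, cysteine-activated papain too.

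To find the culprit, split your own tissue between the new glass and a P1000 tip. Poor results with glass alone implicate the pipettes, while poor results only from the trainee's tissue implicate dissection. If everything still resists dispersal, replace the papain lot. Spinning through a 4% BSA cushion will help clear debris from a marginal prep.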